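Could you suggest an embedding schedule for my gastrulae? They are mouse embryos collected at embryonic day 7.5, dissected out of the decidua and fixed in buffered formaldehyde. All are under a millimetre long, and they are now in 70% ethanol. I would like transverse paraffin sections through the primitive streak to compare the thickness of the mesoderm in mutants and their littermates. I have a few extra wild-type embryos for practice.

Most people would clear such tiny embryos briefly, and here that is right. The exception is yolk-rich early Xenopus embryos, which reportedly section better after 12–16 hours in xylene, possibly because dense yolk releases alcohol slowly. Yours are mouse gastrulae, which have no such mass of yolk, so extra hours would risk brittleness without an established benefit. Dehydrate through graded ethanol, clear in xylene just until translucent, typically within half an hour, and infiltrate with wax as usual. Cut a practice embryo before processing the mutants.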